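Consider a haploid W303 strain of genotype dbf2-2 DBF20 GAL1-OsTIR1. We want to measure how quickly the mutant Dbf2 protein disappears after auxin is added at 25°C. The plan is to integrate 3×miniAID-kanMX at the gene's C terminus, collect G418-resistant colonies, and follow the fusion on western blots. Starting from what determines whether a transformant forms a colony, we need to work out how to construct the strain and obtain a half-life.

A transformant forms a colony only if its essential kinase activity stays above some threshold T. Let D be the contribution of the mutant Dbf2, f the fraction left after tagging, and P the contribution of Dbf20. As a rough model, survival requires fD + P ≥ T.

When DBF20 is deleted, P is zero and everything rests on fD. For dbf2-2, either one or three C-terminal miniAID repeats takes that below T without any induction. Such a strain needs CDC14-TAB6-1 beforehand, which in effect lowers T.

This strain, however, retains DBF20. Cells with Dbf20 survive even a deletion of DBF2, so the tagged protein is not their only source of the activity. Direct tagging is appropriate, and a bypass would only add deregulated Cdc14 to the experiment.

1. Transform with the cassette and select on YPD with G418 at 25°C.
2. Confirm both junctions by PCR, and sequence to check that the dbf2-2 mutations remain.
3. Compare uninduced growth with that of the parent, and freeze independent clones with their full genotype.
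4. Grow cells at 25°C in 2% raffinose, and add 1% galactose to induce OsTIR1. Split the culture, giving one half 0.25 mM indoleacetic acid and the other half solvent.
5. Sample at zero time and at intervals over about two hours. Blot for the tag within the linear range of detection, and normalize to a loading control.

If protein is made at a constant rate and removed in proportion to its amount, the signal approaches a plateau B according to S(t) = B + (S₀ − B)e^(−kt). Fit k to the time course, and the apparent half-life is ln(2)/k. Sample more closely if most of the signal has gone by the first point.

Judge depletion from the blot. Continued growth on auxin would not mean that the degron had failed, because Dbf20 can sustain the cells.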